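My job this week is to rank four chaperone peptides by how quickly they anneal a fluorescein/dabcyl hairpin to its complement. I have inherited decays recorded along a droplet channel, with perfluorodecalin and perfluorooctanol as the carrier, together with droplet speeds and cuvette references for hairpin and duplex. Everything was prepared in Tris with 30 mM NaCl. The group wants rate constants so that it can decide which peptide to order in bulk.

The ranking rests on product fractions, and those rest on the references being valid inside droplets. At 30 mM NaCl I cannot assume that. In this carrier, low salt can distort the hairpin decay even if it is harmless in a cuvette, and my fit could count the distortion as annealing. I will first put 150 mM NaCl in every aqueous inlet and compare hairpin and duplex across both formats, with and without peptide, adding salt if they disagree. After confirming that each peptide still binds, I will record fresh time courses and rank those.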